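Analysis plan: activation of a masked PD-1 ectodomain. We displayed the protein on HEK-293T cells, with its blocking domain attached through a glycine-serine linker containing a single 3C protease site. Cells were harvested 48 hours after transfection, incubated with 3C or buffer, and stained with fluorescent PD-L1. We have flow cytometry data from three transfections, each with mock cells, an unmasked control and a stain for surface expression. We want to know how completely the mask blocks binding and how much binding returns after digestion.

An undigested sample reports mask quality only if the host has left the linker intact. HEK-293T expresses the matrix metalloproteinases MMP-2, -11, -15, -16 and -17, and can almost fully activate constructs with broadly MMP-cleavable linkers. For those constructs, expect marimastat to leave some activity, whereas deleting all five genes can remove it. That evidence is narrow and other labs' results are mixed, so any future MMP version should be checked against a length-matched 3C version.

Our linker is cut by 3C, which these cells lack. We will therefore analyze the existing data in the usual way, with no inhibitor or knockout arm.

1. Subtract mock fluorescence from each binding signal, then normalize to surface expression.
2. Calculate leak as the corrected buffer-treated signal divided by the corrected unmasked signal.
3. Calculate recovery as the corrected digested signal divided by the same denominator.
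4. Report both fractions for each transfection, with their means and ranges.

We will interpret substantial leak as incomplete blocking and respond by improving the mask.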